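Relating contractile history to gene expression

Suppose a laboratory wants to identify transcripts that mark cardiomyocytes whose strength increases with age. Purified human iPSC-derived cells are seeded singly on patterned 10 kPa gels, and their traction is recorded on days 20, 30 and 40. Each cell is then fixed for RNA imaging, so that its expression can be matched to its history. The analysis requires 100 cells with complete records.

Maintain the cells in their lactate selection medium until fixation. Cells returned to standard glucose medium gain an early advantage in size and force, but are prone to later weakening and earlier death. Their transcripts could then describe deterioration when the aim was to describe maturation.

Begin selection near day 12 in glucose-free RPMI 1640 supplemented with glutamine, B27 with insulin, and 4 mM sodium DL-lactate. Transfer the cells to gels near day 17 without any interval in glucose, supplying 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours. Thereafter, renew the lactate medium at two-day intervals and pace at 1 Hz for each recording.

The starting count equals the required count divided by expected retention. With roughly a third retained, 100 complete records call for about 300 cells. Express force relative to each cell's day 20 value, summarise with geometric means, and state retention, since the disappearance of weak cells can resemble maturation.

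This practice has limited support, and findings elsewhere are inconsistent. Verify it against glucose through day 40 before committing to RNA probes.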